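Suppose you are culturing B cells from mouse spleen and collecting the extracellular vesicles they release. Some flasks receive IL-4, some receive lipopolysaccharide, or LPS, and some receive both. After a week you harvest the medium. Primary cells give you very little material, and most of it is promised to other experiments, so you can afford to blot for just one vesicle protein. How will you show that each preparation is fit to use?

Your textbook offers three tetraspanins, CD9, CD63 and CD81, as though any would do. But which ones you can detect depends on what you gave the cells. With IL-4 alone, you can count only on CD9. With LPS, CD9 and CD81 are strong and CD63 is weak. With both stimuli, all three are strong. So if you pick CD81 because B cells display it, you risk throwing away your IL-4 samples with the vesicles still in them. Pick CD9. CD81 is an option only when every flask has seen LPS.

Now to the bench. Clear the medium with three spins: 250 × g for 5 minutes, 2,000 × g for 15, and 10,000 × g for 30. Then bring down the vesicles at 118,000 × g for 70 minutes. Do the same to medium that never met a cell, because serum can carry CD9.

Try your antibody on a pilot from every group. You want about 10 µg per lane, and if you have less, the pilot must tell you how low you can go. Use non-reducing SDS buffer, run cell lysate alongside, and check the loading with Ponceau. Cut the membrane around 50 kDa. The bottom gets anti-mouse CD9, with a band expected at 22–27 kDa. The top gets anti-calnexin, which reveals cell debris at roughly 90 kDa.

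What passes? You need CD9 clearly above the medium control, and calnexin showing in the lysate but not in your vesicles. If you see no CD9, run a known positive before blaming the sample.

Do remember that the evidence here is slim and qualitative. An invisible marker may simply be scarce, and the CD63 pattern may be exaggerated by a reporter in the mice it comes from. If you change the species, age, stimulus or culture length, test all three markers first.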